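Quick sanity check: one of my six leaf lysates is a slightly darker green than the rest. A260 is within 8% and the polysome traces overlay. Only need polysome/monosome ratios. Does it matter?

No, it doesn't matter, so keep the sample and carry on. A slightly darker green usually just means a little more chlorophyll from the leaf or from grinding. The polysome/monosome ratio is calculated within each trace, so an 8% loading difference cancels out, and the overlaid traces show that this lysate behaves like the rest.

When you calculate the ratios:

- Subtract the same blank gradient baseline from all six, since detergent and pigment absorb near the top.
- Use the same boundaries throughout, comparing the area from disomes onward with the area under the 80S peak.

There's no need to re-extract or rerun it.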